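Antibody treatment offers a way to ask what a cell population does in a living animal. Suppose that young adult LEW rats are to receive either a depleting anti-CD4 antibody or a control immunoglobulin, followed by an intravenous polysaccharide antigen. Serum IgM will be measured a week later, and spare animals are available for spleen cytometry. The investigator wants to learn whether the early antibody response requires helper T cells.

A weaker response would not by itself implicate T cells. Most splenic marginal zone B cells in this strain bear CD4, nearly half as strongly as CD4 T cells. The treatment should therefore be expected to affect them, though that expectation rests on staining.

Before giving antigen, count marginal zone (CD45RA-positive, HIS57-positive) and follicular B cells per spleen in spare treated and control animals. Identify T cells by CD3 or TCR. If marginal zone numbers fall, report that the treatment reduced these B cells too, and do not assign the IgM change to T cells alone.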